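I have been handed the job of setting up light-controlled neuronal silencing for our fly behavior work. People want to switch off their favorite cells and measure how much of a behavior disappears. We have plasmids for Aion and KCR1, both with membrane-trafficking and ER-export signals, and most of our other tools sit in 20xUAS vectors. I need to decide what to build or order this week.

I should build Aion at 5xUAS and order the validated 20xUAS KCR1 lines. Copying our usual vector could leave Aion animals impaired before activation, masking part of the neurons' role. KCR1 can leave behavior normal at 20xUAS, and is untested at 5xUAS.

The Aion evidence is narrow, so I cannot assume either choice suits our drivers. I will test retinal-fed animals without activating light against driver-only and effector-only controls. If they look abnormal, I will eliminate light leaks, give Aion closing light and try again. Failing that, I will turn expression down.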